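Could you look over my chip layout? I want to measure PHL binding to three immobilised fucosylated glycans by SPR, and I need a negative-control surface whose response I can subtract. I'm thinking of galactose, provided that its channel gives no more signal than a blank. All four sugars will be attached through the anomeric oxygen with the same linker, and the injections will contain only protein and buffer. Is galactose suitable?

Yes, it is. Galactose makes a misleading control for PHL when it is free in solution, where it binds about as tightly as fucose despite looking inactive on chips and in competition. Yours is tethered through the anomeric oxygen, a form that PHL does not bind. Your question concerns the glycosides as presented, which SPR answers directly, so no solution measurement is needed.

Load the four channels to similar densities, make your planned blank comparison, inject the PHL dilution series, and subtract the galactoside response from the other three.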